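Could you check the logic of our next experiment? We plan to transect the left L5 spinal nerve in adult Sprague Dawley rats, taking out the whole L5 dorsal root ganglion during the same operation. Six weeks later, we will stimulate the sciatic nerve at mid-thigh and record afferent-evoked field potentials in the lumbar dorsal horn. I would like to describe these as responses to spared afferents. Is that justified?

Yes, it is. That description becomes unsafe when a rat's L5 nerve is tied and cut with its ganglion left in place. The axons then grow around the ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four, so you would need to confirm disconnection or re-cut the stump and all regrowth just before recording.

Your operation removes the entire ganglion, leaving no L5 sensory neurons to regenerate. Record at six weeks as planned, and attribute the sensory responses to spared afferents.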